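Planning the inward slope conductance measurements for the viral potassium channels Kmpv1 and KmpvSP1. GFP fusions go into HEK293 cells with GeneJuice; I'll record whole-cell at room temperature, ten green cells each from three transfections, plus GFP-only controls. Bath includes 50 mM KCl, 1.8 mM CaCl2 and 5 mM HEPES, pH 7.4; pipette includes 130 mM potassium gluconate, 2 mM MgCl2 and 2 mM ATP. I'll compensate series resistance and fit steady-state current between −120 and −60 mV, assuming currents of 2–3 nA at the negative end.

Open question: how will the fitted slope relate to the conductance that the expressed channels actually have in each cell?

Let's follow one green cell. It makes channels in culture, moves into 50 mM potassium and depolarises. When we break in, its cytoplasm exchanges with the pipette, setting the potassium reversal near −24 mV. These minimal viral channels have little regulatory machinery to wash out, so they should remain active.

As we step to −120 mV, the cell's own channels could contribute. They would need to carry several hundred picoamps to distort 2–3 nA appreciably. But its voltage-gated potassium channels are mostly shut in our window, and background plus seal leak should be roughly tens of picoamps. The GFP-only cells will check that.

Does the membrane feel the voltage we command? We have roughly 20–30 nS, so a residual series resistance of 1–2 MΩ after compensation lowers the slope by about 2–6%.

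We should therefore get a slope close to each cell's expressed-channel slope conductance, within roughly 10%, with background nudging it up and residual resistance nudging it down. It reflects channel number, unitary conductance and open probability under these conditions. Where hyperpolarisation increases opening, the slope includes that gating and exceeds the chord conductance, which we can calculate separately from current divided by driving force.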